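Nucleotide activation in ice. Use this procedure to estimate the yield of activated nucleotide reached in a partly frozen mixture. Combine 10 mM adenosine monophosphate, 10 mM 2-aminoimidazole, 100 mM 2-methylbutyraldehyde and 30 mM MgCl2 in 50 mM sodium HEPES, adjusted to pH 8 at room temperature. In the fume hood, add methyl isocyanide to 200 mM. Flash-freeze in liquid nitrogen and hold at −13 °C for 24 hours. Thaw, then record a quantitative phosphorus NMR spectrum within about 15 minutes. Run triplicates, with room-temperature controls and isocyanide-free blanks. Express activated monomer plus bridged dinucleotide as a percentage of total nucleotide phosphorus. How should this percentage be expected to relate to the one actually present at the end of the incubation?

If this number turned out wrong despite clean controls, I would look first at the interval between thawing and acquisition, because the spectrum reports the thawed solution and no control directly sees inside the ice.

Could product disappear in that interval? The bridged dinucleotide is the more fragile species, and magnesium accelerates its hydrolysis. Still, near pH 8 at room temperature its half-life should be on the scale of hours, and the activated monomer lasts longer. Taking a rough half-life of five hours, about 3% of the dinucleotide would hydrolyse in 15 minutes. Each cleavage also leaves one activated monomer, so only half of that phosphorus leaves my total. Exchange between monomer and dinucleotide leaves the sum unchanged. A serious loss would need a half-life below about an hour, which seems unlikely.

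Could product instead form after thawing? Isocyanide and aldehyde may remain, but freezing drives this chemistry by concentrating the reactants in small liquid pockets. Melting dilutes them many times over, sharply slowing activation and capture by 2-aminoimidazole. The room-temperature control also gives me a rough guide, since 15 minutes is only about 1% of its incubation time. A large jump would require a substantial reservoir of reactive intermediate, which I would not expect such a short-lived species to build up.

I therefore expect the measured percentage to be close to the one present at the end of the incubation, probably within a few percentage points and perhaps slightly low. I would thaw without prolonged warming, mix fully, keep acquisition short while allowing full relaxation, and count both phosphorus atoms of the dinucleotide, as its integral already does. The procedure should give a sound estimate as written.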